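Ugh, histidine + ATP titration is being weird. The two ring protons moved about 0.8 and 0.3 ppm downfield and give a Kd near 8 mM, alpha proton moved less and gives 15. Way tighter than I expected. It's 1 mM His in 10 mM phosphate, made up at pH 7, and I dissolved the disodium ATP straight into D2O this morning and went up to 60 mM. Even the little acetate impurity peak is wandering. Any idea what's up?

Your pH is almost certainly falling as you add ATP. The disodium salt gives a solution around pH 3, and 60 mM easily overwhelms 10 mM phosphate. Histidine's imidazole has a pKa near 6, and protonation moves its ring protons downfield by about the amounts you saw. Acetate wanders because it is starting to protonate too. So neither 8 nor 15 mM is a binding constant.

To confirm it, measure the pH of the final sample, then bring it back to the starting reading with NaOD and rerun the spectrum. Acetate should return and most of the histidine shift should vanish. Whatever remains could be binding or a salt effect.

For the repeat, use 50 mM phosphate and prepare two solutions, each containing 1 mM histidine, one without ATP and one with your top concentration. Adjust both to the same reading, within about 0.02, after the ATP has dissolved, then mix them to make each point. Check every point anyway, because near the pKa a drift of 0.1 unit can move the more sensitive ring proton about 0.05 ppm. Use one convention throughout, as pD is roughly the meter reading plus 0.4, and keep the neutralised ATP cold or frozen to limit hydrolysis.

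Run a NaCl control at roughly matched ionic strength as well, since that much ATP adds several hundred millimolar and can shift histidine's pKa even at constant pH. Don't take a stationary acetate peak as proof of stable pH, because it barely responds near 7.

Expect much smaller shifts and weak binding, possibly without a plateau. ATP also stacks with itself at these concentrations, so if the corrected curve is nearly straight, report that binding is too weak to quantify over this range.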